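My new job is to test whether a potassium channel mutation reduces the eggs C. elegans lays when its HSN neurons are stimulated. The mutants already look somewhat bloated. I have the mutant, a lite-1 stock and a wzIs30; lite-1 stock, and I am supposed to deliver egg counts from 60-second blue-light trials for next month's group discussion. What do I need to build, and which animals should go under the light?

First I must arrange crosses so that every animal I test has just one copy of wzIs30. Some homozygotes develop abnormal HSNs, and heterozygotes look normal. I have only people's bench experience for that, with no frequencies, but it is enough to plan around.

Homozygous controls would protect me only if the transgene harms both backgrounds equally, which I cannot assume. If my mutant is more sensitive, I would blame signaling for a fault in development. Nor can I just reject bloated worms, since the channel mutation causes bloating too.

I therefore need two new strains, both homozygous for the channel mutation and lite-1, one homozygous for wzIs30 and one without it. My existing lite-1 stocks form the control pair. For each repeat I will freshly mate transgenic males to nontransgenic hermaphrodites at 20°C, because selfing would bring homozygotes back. Fluorescent late L4 daughters will go onto retinal and no-retinal plates, and 24 hours later I will count their eggs during 60 seconds of 470 nm light at 3.2 mW/cm².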